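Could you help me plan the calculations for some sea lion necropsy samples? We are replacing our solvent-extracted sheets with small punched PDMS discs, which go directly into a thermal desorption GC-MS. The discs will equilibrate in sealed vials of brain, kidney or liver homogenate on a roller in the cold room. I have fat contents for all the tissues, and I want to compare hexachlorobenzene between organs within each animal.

Discs also absorb lipid, which brings extra analyte. Expect uptake to vary twofold or more between organs without following fat content; brain may give half as much as leaner kidney. Each disc therefore needs its own correction.

Weigh it clean and dry (m). After exposure, wipe, water-rinse, dry and reweigh it before desorption. Calculate f = gain/m, then concentration C = A / [m(1 + Kf)], where A is blank-corrected analyte and K its lipid/PDMS partition coefficient (about 23 if unavailable).

Evidence is limited, so confirm with blanks and replicates that your microbalance resolves gains near 0.3%.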